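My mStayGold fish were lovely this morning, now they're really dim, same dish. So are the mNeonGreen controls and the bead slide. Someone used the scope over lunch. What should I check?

Something on the scope has almost certainly changed, since the beads dimmed too. Your fish should be fine.

Start by reloading this morning's settings from a saved image, then confirm the laser line and power, exposure or gain, emission filter, dichroic and pinhole, if there is one. Check the display range too, as comparing raw pixel values will show whether the signal has really dropped.

Next, look for manual changes that software won't restore: a port selector splitting light to the eyepieces, a neutral density filter or DIC analyser left in, or a partly closed aperture. Then inspect the objective. Oil on a water or dry lens, a bubble or a moved correction collar will make things dim and usually blurry. Clean it with lens tissue, renew any immersion medium and reset the collar.

Use the beads to test each change so that you spare the fish. If another objective looks normal, the trouble is at your lens. If only green is dim, suspect its light source or filters, and if every colour is dim, look at the shared light path. Asking the lunchtime user what they touched may be quickest of all.

If nothing turns up, restart the system and ask the facility to measure power at the objective. Avoid just turning up the laser, which could overexpose your fish.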